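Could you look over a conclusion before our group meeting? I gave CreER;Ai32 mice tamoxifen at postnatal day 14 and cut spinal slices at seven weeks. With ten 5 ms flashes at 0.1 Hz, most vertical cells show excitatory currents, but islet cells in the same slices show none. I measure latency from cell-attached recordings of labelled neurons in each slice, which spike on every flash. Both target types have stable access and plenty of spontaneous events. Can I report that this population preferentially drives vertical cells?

A hasty verdict that the stimulus was too weak would throw away a useful negative result. That worry applies when recordings come only a week or so after tamoxifen, before there is enough photocurrent to reach threshold, or when flashes arrive faster than the labelled cells can follow. Your mice had five weeks, and, decisively, the labelled neurons spike on every flash of the mapping protocol. Go ahead with the usual analysis.

1. Apply the same detection threshold and response window to both target types.
2. Report the number responding out of the number tested for each type, along with amplitudes and latencies.
3. Compare the types while accounting for cells that came from the same mouse.
4. If you also want to call the input direct, look for short, invariant latencies and seek confirmation with tetrodotoxin plus 4-aminopyridine.

You can say that activating this population excited most vertical cells and produced no detectable input to the sampled islet cells. Include the ordinary caveat that slicing cuts some axons. You do not need a longer wait or another cohort.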